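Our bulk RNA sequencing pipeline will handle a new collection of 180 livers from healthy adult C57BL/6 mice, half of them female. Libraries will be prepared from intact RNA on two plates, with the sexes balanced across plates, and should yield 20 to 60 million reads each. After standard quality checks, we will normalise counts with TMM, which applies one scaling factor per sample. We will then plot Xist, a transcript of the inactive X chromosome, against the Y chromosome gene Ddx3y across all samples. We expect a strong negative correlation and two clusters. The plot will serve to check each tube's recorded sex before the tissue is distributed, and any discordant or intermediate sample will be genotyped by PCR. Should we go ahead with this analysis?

Xist is abundant in female somatic cells and essentially absent in males, while Ddx3y is expressed in male liver and has no template in females. At 20 million reads, even a transcript at ten counts per million yields about 200 reads, so sampling noise should not blur either signal into background.

TMM does couple the two measurements, because both are divided by the same effective library size. A shared divisor can induce positive correlation between otherwise unrelated genes. Here, though, depth varies only threefold and is what the scaling corrects, while residual errors should be tens of percent at most. The sex differences are likely to be a hundredfold or more, so scaling could slightly stretch each cluster but could not merge them or reverse the overall trend.

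Mouse liver is also strongly sexually dimorphic, particularly in its cytochrome P450s and major urinary proteins, which could shift library composition. TMM trims extreme ratios and relies on the majority of genes that change little. Any remaining bias would again be tiny beside an on-or-off difference.

Ddx3y has an X-linked relative, Ddx3x, so misassigned reads might give females a little apparent Y signal. The two are sufficiently diverged for ordinary alignment to distinguish them, and a few stray reads would not approach male levels. The same goes for low-level index hopping, while balancing the sexes prevents plate effects from mimicking sex. Substantial mixing of male and female material would produce an intermediate point, and a rare XO female could lack both signals, but these unusual samples would fall outside their expected cluster and go to PCR.

The negative correlation will come from the separation between the sexes and need not hold within either group, which is exactly what this check requires. I am very confident that the plot will show two clear clusters and expose tubes with the wrong recorded sex, so the analysis should go ahead as planned.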